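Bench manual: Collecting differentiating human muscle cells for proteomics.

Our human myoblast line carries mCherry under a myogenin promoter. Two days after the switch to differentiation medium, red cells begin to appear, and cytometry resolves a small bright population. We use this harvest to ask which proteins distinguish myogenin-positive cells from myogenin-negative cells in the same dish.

Most people would first sort red against dark. However, reporters can trail a newly induced protein. In early mouse infarcts, αSMA-GFP can miss most αSMA-positive cells while labelling few wrongly. Our line may have no lag, so test it.

1. Co-stain myogenin and mCherry on day 2, since agreement depends on timing. Set thresholds with identically processed differentiating parental cells, undifferentiated cells and minus-one controls.
2. Measure the myogenin-positive fraction (p), the red fraction of myogenin-positive cells (s), and the myogenin-positive fraction of red cells (v). Examining only red cells overlooks missed ones.
3. Calculate dark-gate contamination, p(1 − s)/(1 − ps/v), because hidden positives dilute every difference.
4. Sort on mCherry if s and v exceed 90% and contamination is below 10%, our working limits.
5. Otherwise, validate a later day or sort on myogenin antibody, excluding red cells from the negatives. Pilot protein recovery, because fixation affects it. If early cells must remain alive, call the dark pool mixed.
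6. Check myogenin protein and RNA in both fractions, because rereading mCherry tests only the sorter.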